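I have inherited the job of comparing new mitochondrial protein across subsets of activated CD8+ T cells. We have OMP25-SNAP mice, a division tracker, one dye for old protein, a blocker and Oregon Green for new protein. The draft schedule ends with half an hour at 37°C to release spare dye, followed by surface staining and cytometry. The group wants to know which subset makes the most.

I should acquire straight after washing and drop that final incubation. Mitophagy would carry on throughout it, and cells low in old label shed new label fastest. I could end up calling them weak producers even with perfectly matched timing.

The cytometer therefore has to be ready when labeling ends. I will give 5 µM Oregon Green for 30 minutes at 37°C, wash three times with five-minute spins at 4°C, and carry the tubes over on ice. Any essential surface stain must be quick and cold.

Leftover dye is the risk, so I need tagged cells clearly above tag-negative and freshly blocked controls. Otherwise I will add washes.

I also want to see the loss. Separate aliquots will get vehicle or 20 nM bafilomycin A right after labeling, then 30, 60 or 120 minutes of warmth. Within each division and old-label gate, S(t) is the median minus the time-matched tag-negative median. I will report S(t)/S(0) as retention and S(0) as my synthesis estimate, remembering that some turnover precedes even that reading.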